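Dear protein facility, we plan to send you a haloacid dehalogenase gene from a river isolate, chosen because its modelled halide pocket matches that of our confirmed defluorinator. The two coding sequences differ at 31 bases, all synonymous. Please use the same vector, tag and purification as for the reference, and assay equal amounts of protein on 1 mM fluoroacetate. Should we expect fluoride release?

Predicting activity from a matching pocket is normally unsafe, since proteins that agree at one site can differ at others that matter. Among these dehalogenases, pocket compactness doesn't mark out defluorinators, and differences as remote as the C-terminus can alter specificity.

That requires an amino acid difference somewhere, though, and your substitutions are all synonymous. The genes encode the same protein from end to end. Codon choice may affect yield, which assaying equal amounts of purified enzyme already allows for.

So yes, expect fluoride release comparable to the reference. Send the gene, and we'll run it as requested.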